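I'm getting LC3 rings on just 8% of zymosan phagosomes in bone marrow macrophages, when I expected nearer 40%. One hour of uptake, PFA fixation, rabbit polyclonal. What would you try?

I'd try an earlier, synchronised time course first. LC3 is transient on phagosomes, and an hour of continuous uptake mixes all ages together. Spin on 5 to 10 particles per cell at 300 g for 2 minutes, wash after 10 minutes at 37°C, and fix at 15, 30, 45 and 60 minutes. Count only internalised particles.

Staining is the next suspect, particularly if you permeabilise with Triton, which can extract LC3. On duplicate coverslips, compare your method with methanol at minus 20°C for 5 to 10 minutes after PFA. Include cells given 50 µM chloroquine for two hours. If those lack bright LC3 vesicles with either method, change the antibody to one validated for endogenous LC3B immunofluorescence.

If that control looks good but rings stay scarce throughout, suspect a weak oxidative burst, since recruitment needs NOX2. Check with nitroblue tetrazolium, which should turn phagosomes dark blue. Fresh zymosan, opsonised in mouse serum for 30 minutes at 37°C, or overnight interferon gamma priming may help. Pretreatment with 10 µM DPI should remove most true rings.

Should endogenous staining remain too faint, GFP-LC3 macrophages are the fallback. Check whether your 40% expectation came from that reporter, because antibody counts can run lower.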